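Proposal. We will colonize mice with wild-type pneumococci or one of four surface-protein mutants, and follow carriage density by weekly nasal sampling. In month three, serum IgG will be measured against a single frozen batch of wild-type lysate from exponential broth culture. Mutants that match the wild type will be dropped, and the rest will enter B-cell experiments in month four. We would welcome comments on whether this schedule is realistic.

Review. Most readers will worry that the mutants may colonize unequally, but your weekly counts will show whether they do.

My concern is that the month-three decision rests on a reference preparation grown quite differently from the population it represents. Bacteria make different proteins in different habitats. If two responses differ mainly in targets that the reference barely contains, they will look alike.

Your mice will be responding to aggregates and biofilms in the nose, while your frozen batch comes from free-floating cells. Probably for that reason, such lysate understates carriage responses and pulls comparisons toward no difference. You could keep perfectly to schedule and drop your most interesting mutant. Nor can you tell which one is at risk from its own biofilm capacity, since a poor former can still induce a normal response.

Carriage antibodies bind biofilm lysate more strongly, so long as the coating strain forms good biofilms, and the schedule needs room to prepare it. In month one, check the wild type with 0.1% crystal violet, and include a strong former if it does poorly. Grow undisturbed 24-hour dish cultures, wash twice, and lyse the adherent cells just as you lyse the broth cells. In month three, allow for twice as many plates, with each lysate at 2 µg/mL and the same two coatings for every group, naive controls included. Drop a mutant only after its sera have been read on both.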